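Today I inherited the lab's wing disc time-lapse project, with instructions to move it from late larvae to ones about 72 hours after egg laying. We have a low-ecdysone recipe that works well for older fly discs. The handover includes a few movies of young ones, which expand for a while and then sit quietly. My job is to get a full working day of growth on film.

Most people would reach for insulin or a juvenile hormone analogue. However, methoprene reportedly doesn't improve these cultures, and neither additive is meant to clear adenosine, which can put a brake on fly cell division. Larvae secrete deaminases for that job, so my first change will be 8.3 ng/ml adenosine deaminase in our existing recipe. Neither the best dose nor the gain is settled. I'll therefore run vehicle-treated siblings from dissection onward and see which group is still dividing and adding volume by evening. Insulin can wait for that answer.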